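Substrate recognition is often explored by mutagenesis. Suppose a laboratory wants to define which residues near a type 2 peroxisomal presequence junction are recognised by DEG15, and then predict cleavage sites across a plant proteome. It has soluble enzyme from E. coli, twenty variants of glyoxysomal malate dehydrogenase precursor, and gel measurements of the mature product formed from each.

Before deriving any recognition rule, establish that the enzyme performs native processing. This precursor also yields its mature form with unrelated proteases and with DEG15 acting nonspecifically, so the measurements may describe only junction fragility. Incubate fresh enzyme with thiolase and glyoxysomal citrate synthase precursors, and require discrete mature products from both, absent from buffer and inactive-enzyme controls. The assay needs validation, ideally with plant-derived dimer. Bacterial preparations may fail even when given calcium and calmodulin. If so, set those measurements aside and examine the variants in wild-type and deg15 knockout plants.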